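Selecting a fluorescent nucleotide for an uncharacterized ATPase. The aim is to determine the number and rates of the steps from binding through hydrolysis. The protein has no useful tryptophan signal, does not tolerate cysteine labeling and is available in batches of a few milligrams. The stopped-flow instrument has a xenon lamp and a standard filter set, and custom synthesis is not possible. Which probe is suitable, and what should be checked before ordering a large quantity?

MantATP is the best first choice because it is commercially available, relatively small and accepted by many ATPases. Excite at about 355 nm and collect through a 400 nm long-pass filter. Buy the smallest packs of mantATP and mantADP, then check the following.

1. Confirm that the protein is free of bound nucleotide, which can mask binding.
2. Look for a signal using about 1 µM probe and 2 to 5 µM protein in a microcuvette. Excess ATP should reverse it.
3. Compare steady-state turnover and Km with those for ATP. Agreement within about threefold is reassuring.
4. Check purity by HPLC, particularly for mantADP in the mantATP.
5. Try a few stopped-flow shots to see whether the rates are measurable.
6. Measure the mantADP Kd. For single turnovers it should be well below your protein concentration after mixing, or the fluorescence drop on product release can cancel a conformational step's rise. If binding is too weak, test another commercial label or model release explicitly.

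Ordinary mantATP is a mixture of interconverting 2′ and 3′ isomers, which can produce an extra phase. Since the aim is to count steps, test the commercial single isomer 3′-mant-2′-deoxyATP too, and prefer it if it behaves well.

If intensity barely changes, try anisotropy if polarizers are available, or TNP-ATP, although that often binds much more tightly than ATP and needs a different emission filter.

Hydrolysis itself is often fluorescently silent. Assign it with a single-turnover acid quench and HPLC, quenching by hand if the reaction takes tens of seconds or longer. If a phase matches the cleavage rate, try slowly hydrolyzed mantATPγS. Persistence without hydrolysis supports a step before cleavage.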